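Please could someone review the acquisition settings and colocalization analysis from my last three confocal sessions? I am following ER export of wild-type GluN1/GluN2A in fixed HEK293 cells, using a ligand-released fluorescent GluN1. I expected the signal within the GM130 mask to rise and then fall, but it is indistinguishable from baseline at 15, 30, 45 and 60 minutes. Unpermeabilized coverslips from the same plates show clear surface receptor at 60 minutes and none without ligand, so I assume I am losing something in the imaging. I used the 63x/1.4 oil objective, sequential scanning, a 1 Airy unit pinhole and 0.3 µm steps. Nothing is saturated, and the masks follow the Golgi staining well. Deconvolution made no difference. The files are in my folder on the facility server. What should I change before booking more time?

I can't open your server files, but your settings are sound, and I would change the readout. In HEK293 cells, GluN1/GluN2A can reach the surface without detectably accumulating in the GM130 compartment. A small or fast-moving pool may not show above the surrounding ER, whereas surface receptor accumulates against almost no background.

This may not hold in every setup, so check with GluN1/GluN3A, which should accumulate, at 0 and 30 minutes. Divide mean intensity inside the mask by that outside. If it rises while GluN2A stays flat, your imaging works.

Then use surface staining at 60 minutes, divided by total reporter fluorescence per cell, with no-ligand and GluN1-only controls. Bear in mind that it reports the whole pathway, including internalization.

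If the route itself matters, release for two hours at 20°C in HEPES-buffered medium, which holds cargo in the trans-Golgi network. Fix at 0, 15, 30 and 60 minutes after rewarming, with matched no-ligand controls. Add TGN46, since GM130 marks the cis side, and measure Golgi intensity relative to nearby ER. Score modest expressers with confirmed GluN2A, as unassembled GluN1 can stay in the ER. Check a coverslip on a widefield before booking.

Accumulation that drains on rewarming would confirm Golgi transit. A peak before 15 minutes is less likely, but 5 and 10 minute samples at 37°C would cover it.

Golgi bypass is also possible, though a flat curve doesn't prove it. Repeat your surface assay with 5 µg/ml brefeldin A, added 30 minutes before release, alongside a conventional control cargo. Continued receptor delivery while the control is blocked would support bypass.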